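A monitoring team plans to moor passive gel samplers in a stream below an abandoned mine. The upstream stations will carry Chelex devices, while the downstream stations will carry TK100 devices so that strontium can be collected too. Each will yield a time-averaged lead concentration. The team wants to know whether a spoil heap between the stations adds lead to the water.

A quick comparison could credit the spoil heap with a difference that belongs to the samplers, because resin and location change together. In heavily contaminated soil, over a day in the laboratory, TK100 reports about three to ten times more lead than Chelex. Acid from the resin probably liberates sorbed lead, but differences in elution, recovery correction or run may also matter. That figure cannot be assumed for a stream, though it is good reason to check TK100 lead there.

Begin by immersing both devices in a stirred, pH-buffered lead standard. Calculate each concentration as mΔg/(DAt), from the recovery-corrected bound mass, diffusion layer thickness, diffusion coefficient, window area and time. Correct any calibration error before holding TK100 responsible for a discrepancy. Then moor the two types together and see whether they agree in the stream itself. Do not apply a conversion factor borrowed from soil.

The team should judge the heap using Chelex at every station, and add TK100 wherever it needs strontium or paired strontium and lead isotope ratios.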